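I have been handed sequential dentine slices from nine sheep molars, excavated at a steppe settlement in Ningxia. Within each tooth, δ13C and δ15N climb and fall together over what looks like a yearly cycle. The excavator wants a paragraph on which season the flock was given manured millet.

Seasonal grazing could draw these curves too. Wild C4 herbs in dry northern China can sit around 2.3‰ above C3 herbs in δ15N, roughly 1–5‰ by species. For each tooth, I'll convert δ13C to C4 fraction, multiply the trough-to-peak change by that offset, and subtract the product from the nitrogen swing. A change of 0.4 explains about 0.9‰. Only an excess beyond the uncertainty would make me suggest manure. Reports of the offset disagree, so I'll check unmanured local plants and rerun with zero and negative values.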